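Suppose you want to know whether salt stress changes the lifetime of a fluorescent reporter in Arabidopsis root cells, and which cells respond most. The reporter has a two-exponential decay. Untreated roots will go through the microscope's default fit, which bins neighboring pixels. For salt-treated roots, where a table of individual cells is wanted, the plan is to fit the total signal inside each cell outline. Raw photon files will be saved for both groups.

1. Use cell outlines for both groups, and match their photon counts. In healthy retinal pigment epithelium, whole-cell fitting yields longer mean lifetimes than pixel binning. Whatever produces that gap, a similar one in roots would pass for a salt response.

2. Process a few roots by both routes, then compare alternate frames for single-cell agreement. Other groups' results are mixed, and brightness and fitting algorithm can affect the gap.

3. Sum raw histograms over complete cells, leaving out a one-pixel rim to limit light from neighbors. Require 300 photons for a maximum-likelihood, two-exponential fit.

4. Average the component lifetimes and weights by image, since one cell's components can be unstable despite pooling.

5. Compute each cell's calibrated phasor, g = ΣI cos(ωt)/ΣI and s = ΣI sin(ωt)/ΣI. Here I is the count at delay t, and ω is 2π times the pulse rate. These coordinates are likely to be steadier than the components.

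6. Pick the strongest responders by their phasor distance from untreated cells, admitting fitted values only where step 2 shows good agreement.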